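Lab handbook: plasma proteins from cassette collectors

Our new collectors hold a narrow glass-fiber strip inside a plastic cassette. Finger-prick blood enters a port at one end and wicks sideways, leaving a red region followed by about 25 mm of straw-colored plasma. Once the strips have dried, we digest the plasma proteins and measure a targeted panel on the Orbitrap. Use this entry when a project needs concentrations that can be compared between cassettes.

1. Map consecutive 5 mm sections on triplicate strips from at least two donors, comparing unnormalized recovery per area. The distances below rest on limited evidence from one design.
2. Unless the map disagrees, discard the first 5 mm beyond the red cells. Even when it looks clean, this band can yield nearly twice as much protein per area as the rest, so this cut matters most.
3. Extract the full-width piece from 5 to 20 mm. Recovery keeps declining gently, which makes small punches sensitive to placement.
4. Calculate volume as area times a factor calibrated against matched liquid plasma, because membranes differ in capacity.
5. Plot each protein's relative deviation from its replicate mean. If proteins shift together, multiply responses by (mean total protein across strips / this strip's total protein) to remove the shared offset. Keep raw values, since this also erases real differences in total protein.
6. Confirm coefficients of variation below 20% and inspect each target's strip-to-liquid ratio across several donors, because good overall correlation can hide individual biases.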